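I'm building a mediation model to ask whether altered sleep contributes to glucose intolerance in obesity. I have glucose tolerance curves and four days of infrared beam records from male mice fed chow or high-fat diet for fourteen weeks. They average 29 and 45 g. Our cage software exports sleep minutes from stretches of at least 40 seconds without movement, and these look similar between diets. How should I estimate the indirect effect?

Beam records measure movement, and converting them to sleep can erase the extra one to two hours a day that obese mice sleep by EEG. Your diet-to-sleep path could therefore be falsely near zero, taking the indirect effect with it. Cutoffs of 20, 30 or 50 seconds do not repair this.

Get a direct sleep measure before fitting the model. Record EEG/EMG in both diet groups, confirm that the high-fat mice keep gaining weight normally, and then test glucose tolerance in those same animals. Regress EEG sleep on diet to get coefficient a. Regress glucose area under the curve on sleep and diet to get the sleep coefficient b. Estimate the indirect effect as a × b, bootstrapping mice for its interval. A causal reading still assumes no unmeasured confounding.

Present your existing counts as locomotor activity, by phase and two-hour bin, and say that they leave sleep's role unresolved. The evidence for this scoring failure is limited to male C57BL/6J mice and supplies no correction factor for your export.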